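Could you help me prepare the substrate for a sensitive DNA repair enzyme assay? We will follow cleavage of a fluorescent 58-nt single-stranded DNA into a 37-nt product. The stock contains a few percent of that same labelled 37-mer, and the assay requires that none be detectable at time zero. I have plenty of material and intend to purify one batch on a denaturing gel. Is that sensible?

Background in a cleavage assay arises when product-sized molecules are present before the enzyme is added. The detector cannot tell them from new product, so even a trace can obscure weak activity.

A gap of 21 nt often makes a gel unnecessary. Although standard SPRI conditions cannot sort strands this small, beads in 7.5% PEG and about 41% isopropanol keep most of a 58-mer and only around a tenth of a 37-mer. That serves well when the next step tolerates carryover. Yours requires undetectable product, and near-complete separation is a job for PAGE.

Heat the stock in formamide loading buffer and run it on a 12–15% urea gel, keeping the load light enough for sharp bands. Place any 37-nt marker well away from the preparative lanes. Cut out the centre of the 58-nt band with a fresh blade, elute it in nuclease-free buffer and desalt. Then examine a no-enzyme control at the loading and detector settings you will use in the assay. Go ahead with your gel.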